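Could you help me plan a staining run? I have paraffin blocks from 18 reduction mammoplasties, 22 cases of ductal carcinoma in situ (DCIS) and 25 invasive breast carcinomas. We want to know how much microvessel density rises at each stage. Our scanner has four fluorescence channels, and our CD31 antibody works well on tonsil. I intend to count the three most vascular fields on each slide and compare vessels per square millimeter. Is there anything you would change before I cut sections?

Add CD36, and count validated vessels carrying either marker. Most capillaries in normal lobules can stain for CD36 with no detectable CD31 or von Willebrand factor, whereas carcinoma vessels are CD31-positive and largely lack CD36. Vessels around DCIS span both patterns. Your plan could therefore lower the baseline and exaggerate the rise, while CD36 alone would undercount the tumors.

1. Stain every section for CD36 and CD31 in separate channels. Use the remaining channels for nuclei and vimentin, which helps exclude CD31-positive plasma cells. Set thresholds against controls without primary antibody.
2. Titrate CD31 on lobular capillaries. Bright tonsil vessels cannot establish that you detect them.
3. Outline intralobular, interlobular and tumor stroma, and sample each separately. CD36 staining is much denser inside lobules, and CD31 hotspots can bypass these beds.
4. Exclude adipocytes by shape, since they also express CD36.
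5. In a pilot, check CD36-only structures for single-file red cells, a laminin sheath and continuity with CD31-positive vessels.
6. Count each vascular profile once, merging CD36-positive pericytes with their vessel.
7. Calculate density as (CD36-only + CD31-only + double-positive vessels) / area. Report each class's share too, because phenotype can change while density stays level.
8. For each group, calculate m = CD36-only vessels / all vessels. CD31 alone inflates the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal). Repeat the analysis across plausible thresholds.

The inflation might approach threefold, but that is extrapolated from stained area and cell measurements. The evidence comes mainly from one laboratory, and results elsewhere are mixed. CD31 is probably often low rather than absent, so your assay's sensitivity matters. Measure m on a few of your own normal and tumor blocks before staining the rest.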